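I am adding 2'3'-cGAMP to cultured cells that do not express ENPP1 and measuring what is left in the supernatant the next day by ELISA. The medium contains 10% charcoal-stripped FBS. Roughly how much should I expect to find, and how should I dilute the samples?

Expect most of what you added. Stripping is intended to remove small molecules, yet the resulting serum can also lack the cGAMP-degrading activity of normal FBS. Dilute next-day samples just as you would fresh ones, by the input concentration divided by your standard curve's midpoint. Loading them neat in anticipation of heavy loss risks off-scale readings. Rinse away any normal serum before dosing. Because this is documented for only one product, incubate some spiked medium without cells and confirm that it stays near its time-zero value.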